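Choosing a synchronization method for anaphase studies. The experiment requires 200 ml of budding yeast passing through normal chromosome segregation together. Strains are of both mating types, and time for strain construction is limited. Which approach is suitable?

I'd use hydroxyurea block and release, which works in both mating types, needs no construction and leaves microtubules intact.

Treat 200 ml in YPD at OD600 0.2 to 0.3 with 200 mM hydroxyurea (about 3 g) for two hours at 30 degrees, until roughly 90% are large-budded. Filter, wash well and resuspend in warm medium. Expect anaphase around 45 to 90 minutes later, but pilot each strain with DAPI samples every ten minutes.

The drawback is replication stress, so confirm key results with alpha factor in your MATa strains. If S phase must be unperturbed, elutriate, or use synthetic a-factor for the MATalpha strains. Cdc20 depletion gives the tightest anaphase, if you can later modify a few strains. Avoid nocodazole, because rebuilding spindles increases attachment errors, and even after washout many cells can slip into anaphase before all kinetochores have reattached.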